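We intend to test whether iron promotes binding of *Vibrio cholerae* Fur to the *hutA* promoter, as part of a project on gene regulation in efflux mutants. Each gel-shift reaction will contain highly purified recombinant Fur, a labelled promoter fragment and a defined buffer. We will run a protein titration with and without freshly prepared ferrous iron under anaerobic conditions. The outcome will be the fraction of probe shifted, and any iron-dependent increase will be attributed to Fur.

Adding iron is an ambiguous test in living cells that lack their RND pumps. In rich medium, those cells raise *hutA* through the envelope stress regulator CpxR, and 500 µM iron turns Cpx off. Iron would be expected to lower the transcript whether Fur or Cpx was responsible, so work in those cultures needs several Fur targets and *cpxR* deletions of mutant and parent.

Here, Fur is the only protein in the tube. There is no CpxA or CpxR for iron to affect, so the ordinary interpretation holds.

For each lane, we will calculate the fraction bound as shifted signal divided by the sum of shifted and free signal. We will plot this against Fur concentration and compare the curves with and without iron across independent titrations. Probe with iron but no protein will control for effects of the metal on migration. Unlabelled promoter and unrelated DNA will serve as competitors to check specificity.

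If iron increases specific binding, we will report iron-dependent binding of Fur to the *hutA* promoter.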